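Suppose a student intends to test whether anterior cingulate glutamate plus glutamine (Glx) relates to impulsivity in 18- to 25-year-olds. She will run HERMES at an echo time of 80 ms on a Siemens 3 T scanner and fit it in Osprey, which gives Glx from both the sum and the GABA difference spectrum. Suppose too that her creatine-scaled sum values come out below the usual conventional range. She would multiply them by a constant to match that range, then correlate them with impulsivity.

Question 1. Would the multiplication give her the equivalent of conventional Glx?

It would not. In the cingulate of young adults on this setup, neither HERMES estimate reliably ranks people as the conventional method, short-echo-time PRESS, does. If one volunteer is above another before multiplication, he is still above her afterwards, whatever PRESS would say about the pair. The correlation with impulsivity does not change at all, and it cannot be assumed to hold for PRESS Glx.

Question 2. Would switching spectra or correcting for tissue composition solve the problem?

Neither is a dependable repair. The difference spectrum does not agree consistently better with PRESS, and tissue correction does not reliably restore agreement. Nor is the sum safe merely because it avoids subtraction, since both spectra use all the acquired data and sum Glx correlates with linewidth. One possible reason for the disagreement is that the two echo times capture different mixtures of glutamate, glutamine and overlapping signals.

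Question 3. What should she do, step by step?

First, and most importantly, she should add PRESS at 35 ms in the same voxel and name it as her primary Glx measure. Collecting 64 averages, one every 2 seconds, takes about two minutes, plus setup and a water reference.

Second, because results differ between labs, she should check her own paired scans. She ranks the participants on PRESS and on each HERMES estimate, then correlates the ranks to get two Spearman coefficients, each with a confidence interval. A convincingly strong coefficient supports substituting that estimate for ranking people, though not for absolute values.

Third, she should treat Glx from anyone with only HERMES as exploratory and keep it out of the PRESS dataset. She should then drop the multiplier and test impulsivity against PRESS Glx.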